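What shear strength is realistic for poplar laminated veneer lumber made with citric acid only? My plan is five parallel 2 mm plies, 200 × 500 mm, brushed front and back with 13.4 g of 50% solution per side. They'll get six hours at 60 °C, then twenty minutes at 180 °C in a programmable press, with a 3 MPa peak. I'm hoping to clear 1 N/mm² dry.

Best answer: Many would fear that the brushed-on water will blow the panel apart, but your six-hour drying step is the normal provision for that.

Look instead at "front and back", which makes every joint a meeting of two treated surfaces. Where a chemical makes the material bond through its own polymers, doubling up doesn't necessarily add strength and can take it away. Why is an open question, and either the amount or its location could be responsible.

For your wood and binder, expect severe delamination. I can't quote a strength, as the evidence is only qualitative, but you may struggle to cut intact specimens. That would tell you little about what citric acid can do.

Coat one face per bond line and press it against untreated veneer. Keep your 13.4 g, but spray it only on the upper side of the first four sheets. Mark them, dry them, stack them treated side up and cap with an untouched fifth. Hold 1.5 MPa for five minutes and 3.0 for ten, then step down through 1.5 and 0.5 for two and a half each. Made that way, something near 2.8 N/mm² is a reasonable expectation.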